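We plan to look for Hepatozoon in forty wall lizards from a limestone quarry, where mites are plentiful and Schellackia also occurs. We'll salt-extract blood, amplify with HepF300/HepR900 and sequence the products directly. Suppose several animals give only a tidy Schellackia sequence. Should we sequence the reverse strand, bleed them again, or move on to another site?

Before choosing, notice that you would be inferring absence from one detection step applied to a possible mixture. Such steps recover some sequences much better than others, and repeating them reproduces the omission. The first nCounter human microRNA panel, for unknown reasons, can miss miR-124 even in neurons where it is the commonest microRNA. A different assay reveals it.

Your two parasites would compete in one PCR. Which wins has to be learned from experience, and here it is Schellackia, so you could abandon a site while holding the very samples you wanted.

Although HepF300/HepR900 were designed for Hepatozoon, they preferentially amplify eimeriorinids such as Schellackia in mixed infections, and the trace can look perfectly clean. Neither another strand nor another bleed removes that preference. Mark those lizards "Schellackia present, Hepatozoon undetermined", and run the existing extracts with hemogregarine-specific primers, such as the HEMO pair. Gamonts on a smear would also establish hemogregarine infection, but write "not detected" only after a negative independent molecular test.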